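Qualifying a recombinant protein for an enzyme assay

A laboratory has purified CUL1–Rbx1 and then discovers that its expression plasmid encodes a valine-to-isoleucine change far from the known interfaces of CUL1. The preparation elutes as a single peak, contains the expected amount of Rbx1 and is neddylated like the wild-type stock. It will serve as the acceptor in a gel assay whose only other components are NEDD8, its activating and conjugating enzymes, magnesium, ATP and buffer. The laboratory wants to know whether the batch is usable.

Partner binding and neddylation report on the assembly and modification of a cullin, and neither reveals whether its adaptor captures substrate. This matters when the results are used to predict degradation. Limited evidence indicates that even a conservative scaffold change can weaken capture while leaving those checks normal. A claim about degradation therefore calls for an adaptor–substrate pulldown and a test of how cells carrying the variant respond to ligase depletion.

The reaction described here contains no adaptor and no protein destined for degradation. Its endpoint is the attachment of NEDD8 to the cullin, which is the very property already examined. There is no recruitment step that could fail unnoticed, so ordinary batch qualification is sufficient.

Accept the preparation and set up the assay as usual. Match its concentration to the wild-type stock, include a reaction without ATP, and sample before conversion reaches a plateau. For each lane, divide the neddylated cullin signal by the sum of the modified and unmodified signals. Record the substitution on the batch sheet, and state that the material is qualified for neddylation assays.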